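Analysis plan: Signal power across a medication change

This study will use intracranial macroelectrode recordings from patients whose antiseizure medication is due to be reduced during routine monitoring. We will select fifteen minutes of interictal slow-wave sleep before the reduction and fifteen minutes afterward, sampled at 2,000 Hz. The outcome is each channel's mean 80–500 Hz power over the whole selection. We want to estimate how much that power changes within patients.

Filtering at 80–500 Hz can mislead when individual detections are named as ripples, because about a fifth of such events in sleep macroelectrode recordings peak below 80 Hz in the raw signal. Our outcome assigns no names to events. Energy inside the band belongs in the measurement wherever the waveform carrying it peaks, so the filtered signal is the correct input.

1. We will use the same bipolar montage and acquisition settings for both sessions, retaining only channels usable in both. Sleep selections will be matched as closely as possible for time of night and distance from seizures.

2. A reviewer unaware of medication status will mark movement artifacts, amplifier saturation and electrode faults, using the same rules throughout.

3. We will suppress mains harmonics identically in both sessions and apply one fixed 80–500 Hz band-pass filter to the continuous data. Extra signal at each end will absorb filter transients. That padding and the marked intervals, with a margin for ringing, will then be discarded.

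4. For each channel and session, we will square the retained samples and average them, giving power in square microvolts. Averaging keeps sessions comparable if they lose different amounts of data.

5. Change will be expressed in decibels as 10 × log10(power after / power before). Zero means no change, and about 3 dB means a doubling.

6. We will average channel changes within each patient, then estimate the mean across patients with a 95% confidence interval. Patients will be the unit of analysis because channels within one brain are not independent.

We will report the result as the change in total 80–500 Hz power, calculated directly from the filtered recordings.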